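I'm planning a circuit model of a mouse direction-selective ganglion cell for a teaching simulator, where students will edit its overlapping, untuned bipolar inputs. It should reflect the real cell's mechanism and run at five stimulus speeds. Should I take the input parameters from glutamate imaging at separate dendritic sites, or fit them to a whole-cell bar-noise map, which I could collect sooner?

The quicker route asks you to recover parts from their sum, where their differences tend to wash out. Fly anatomists meet this when whole-compartment volumes conceal patches of brain that are much larger in males.

Since each bar drives several of your inputs, a fit could give them all one shape and credit timing with too much. In simulations, inputs with equal kinetics reach almost the same selectivity through size, orientation or surround, and the whole-cell map doesn't betray it.

Base the model on imaging. Map small regions with 20 µm bars at several orientations, and give every input its own measured time course, width, elongation and surround. Then test their sum against held-out motion responses at your five speeds.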